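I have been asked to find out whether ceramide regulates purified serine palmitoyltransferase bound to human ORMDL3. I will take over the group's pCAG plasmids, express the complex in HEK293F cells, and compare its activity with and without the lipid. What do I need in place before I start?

Normally I would verify the coding region and transfect, but that misses bases left upstream by earlier cloning. In this system, one 14-nucleotide remnant before the start codon gives mostly ORMDL3 that appears N-terminally shortened. It still assembles, yet the purified complex ignores ceramide, so I could wrongly report no regulation. Taking the remnant out restores inhibition, although how it causes the shortening is unsettled. I will read the upstream junction first and, if the remnant is there, reclone without it, keeping asparagine 2, before I assay anything.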